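Around the molt, a shore crab's hormone-storing pericardial organs turn almost transparent and tear easily. One hormone is concentrated in small regions that the dissector can leave behind, so an incomplete organ looks as though it has released its store.

In brain imaging, corrupted frames are deleted before analysis. Head motion averaged over the remaining frames can look ordinary even in someone who lost many. In both cases, examining what was kept conceals what was removed.

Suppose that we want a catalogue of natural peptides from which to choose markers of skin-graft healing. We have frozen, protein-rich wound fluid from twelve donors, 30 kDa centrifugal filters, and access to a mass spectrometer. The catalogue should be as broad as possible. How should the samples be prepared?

Here too, part of each sample is discarded unseen. Anything that tends to accompany that part will be underrepresented. The material above the filter corresponds to the torn tissue and deleted frames, and probably includes peptides bound to proteins or membrane. The catalogue would come out short, omitting possible markers. Unlike corrupted frames, however, these peptides are worth recovering.

The obvious buffer, 6 M urea alone, recovers wound peptides poorly. Mix 100 µL of fluid with 300 µL of fresh buffered 8 M urea, including 0.05% final RapiGest surfactant or 0.1% trifluoroacetic acid. Incubate for 30 minutes before filtering. Either additive gives more gel bands and more identifications, so re-extract any sample with a sparse urea-only gel before interpreting it.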